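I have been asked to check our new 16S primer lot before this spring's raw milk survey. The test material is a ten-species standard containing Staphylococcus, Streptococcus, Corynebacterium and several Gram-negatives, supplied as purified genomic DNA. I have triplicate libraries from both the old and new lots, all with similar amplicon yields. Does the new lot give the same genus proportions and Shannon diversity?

The standard is already DNA, so there are no walls to break. With intact milk bacteria, bead-beating alone can under-recover staphylococci and streptococci despite good yields, and I would digest first with lysozyme plus mutanolysin, then proteinase K. Labs report mixed results on that, so it needs checking on split milk samples when validating an extraction. Here, digestion has nothing to release. I will compare proportions and diversity at equal read depth as usual, and accept the new lot if it matches the old within replicate variation.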